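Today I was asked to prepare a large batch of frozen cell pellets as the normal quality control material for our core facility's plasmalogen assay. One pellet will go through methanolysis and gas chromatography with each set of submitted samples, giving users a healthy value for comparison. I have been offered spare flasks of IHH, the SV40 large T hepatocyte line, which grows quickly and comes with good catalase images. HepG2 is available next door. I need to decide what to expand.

I should expand control skin fibroblasts, even though they will take longer. IHH has no detectable PEX7, so it cannot import alkyl-DHAP synthase or other PTS2 proteins, and it makes very little plasmalogen. If I labelled those pellets normal, a user's deficient sample could pass as healthy. The catalase pictures don't reassure me, since that protein travels by PTS1 and needs no PEX7.

Borrowing HepG2 isn't a safe shortcut either. Its plasmalogens vary from lab to lab and are sometimes very low, so I would have to measure the neighbours' stock first.

Before freezing anything, I'll put fibroblasts from several healthy donors through one run with both liver lines. For each, I'll calculate C16:0 dimethylacetal over methyl palmitate and C18:0 dimethylacetal over methyl stearate. The fibroblasts will define normal.

The IHH flasks might still make a useful low control. Because the defect was described in just one stock, I'll look for a low ratio in ours, plus diffuse thiolase beside punctate catalase. If I see both, I'll bank those pellets separately and label them plasmalogen-deficient.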